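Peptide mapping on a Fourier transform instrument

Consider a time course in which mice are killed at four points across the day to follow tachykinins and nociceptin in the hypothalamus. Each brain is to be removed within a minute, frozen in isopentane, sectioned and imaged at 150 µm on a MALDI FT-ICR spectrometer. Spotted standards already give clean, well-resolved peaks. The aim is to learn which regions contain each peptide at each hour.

Resolving power cannot recover a peptide that has been digested. Peptidases work until the tissue freezes, and probably restart during thaw-mounting, so they must be destroyed first. Place the whole, fresh brain in a conductive heat stabilizer at 95 °C within one minute of decapitation, using an identical delay throughout. Evacuate the holder, complete the structure-preserving cycle, and only then freeze for storage at −80 °C. Many intact peptides give roughly two to six times more signal, and nociceptin may be undetectable otherwise. The slight flattening and small voids are acceptable at 150 µm.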